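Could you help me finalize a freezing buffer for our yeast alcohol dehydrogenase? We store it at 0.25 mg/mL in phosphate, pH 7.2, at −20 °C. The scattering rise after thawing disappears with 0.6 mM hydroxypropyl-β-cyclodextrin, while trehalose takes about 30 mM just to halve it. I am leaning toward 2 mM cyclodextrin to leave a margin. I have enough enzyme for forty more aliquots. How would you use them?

Measure how much enzyme sediments after thawing. Spin each aliquot, in an ultracentrifuge if possible, and calculate the loss as 1 − A/A₀, taking A from the supernatant's protein absorbance and A₀ from a never-frozen control. Your vanished rise could simply mean that aggregates made during freezing no longer grow, so tripling that dose offers no known margin.

I would test these conditions in duplicate, alongside additive-free and unfrozen controls:

- Try cyclodextrin at 0.1, 0.6, 2, 20, 50, 75 and 100 mM.
- Try trehalose at 0.1, 10, 30, 100, 200 and 300 mM.
- Try polysorbate 80 at 0.2, 0.4 and 0.8 mM.

Keep the low doses, since they help some proteins, but be prepared to need around a hundred times your trace-flattening cyclodextrin dose. That possibility rests on limited evidence, and your series will settle it. Choose by zero loss, even if this overturns the scattering order.

Spend the remaining aliquots on circular dichroism and an activity assay of the winner. Soluble enzyme may be damaged, and concentrated cyclodextrin can itself disturb folding.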